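A genome analyst who finds RNA with no match in the DNA naturally assumes that its source awaits discovery. In diplonemids, microbes that assemble mitochondrial messages from separate pieces, it often lies right beside a known piece. The cell has edited so many letters that the matching software no longer recognises them.

The difficulty reaches well beyond software. Whenever we find things by one identifying feature, those that have lost or hidden it are recorded as missing.

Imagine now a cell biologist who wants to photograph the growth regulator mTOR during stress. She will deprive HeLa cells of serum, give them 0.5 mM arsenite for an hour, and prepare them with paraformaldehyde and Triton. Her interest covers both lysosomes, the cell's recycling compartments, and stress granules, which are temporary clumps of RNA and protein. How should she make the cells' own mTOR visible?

She will need an antibody, which searches a cell for a small patch of protein much as the software searches for a run of letters. The standard one, Cell Signaling 7C10, finds mTOR on lysosomes. Granule mTOR is her edited stretch, present but unrecognised, so her pictures would suggest that it never goes there. The patch may be covered up inside granules, although that explanation hasn't been tested.

The analyst can tell the program to tolerate edits. The biologist has to add another detector, and only experience can say which. Santa Cruz sc-1549-R reveals the granule pool, though used alone it can suggest that mTOR has left lysosomes. Her map needs both antibodies.

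Because both are made in rabbits, the usual fluorescent labels can't tell them apart. She should therefore prepare twin coverslips of stressed cells, and twins of untreated ones. One of each gets 7C10 and the lysosome marker LAMP1, and the other gets sc-1549-R and the granule marker G3BP1. She should judge each signal against its own surrounding cytoplasm, and check that it fades when mTOR production is silenced.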